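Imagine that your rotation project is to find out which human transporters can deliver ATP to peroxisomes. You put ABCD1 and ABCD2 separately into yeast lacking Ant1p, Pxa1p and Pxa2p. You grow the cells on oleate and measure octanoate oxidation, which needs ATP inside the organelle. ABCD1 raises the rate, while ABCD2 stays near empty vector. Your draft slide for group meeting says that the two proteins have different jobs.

Before you show that slide, think about what you fed the cells. Oleate becomes oleoyl-CoA, which ABCD2 transports well and which apparently competes with ATP. The masking persists after a wash. ABCD1 favours longer chains, so its success cannot vouch for the medium.

What you should do is grow the yeast on ethanol. Use a promoter that works without oleate, such as CTA1. After at least a day in selective 0.5% glucose, give the cells a night at 28°C in 2% ethanol medium with no fatty acids. That also rules out Tween 80, an oleate ester. You sacrifice some induction, but enough β-oxidation remains to measure.

Now compare octanoate oxidation with that of ethanol-grown empty vector. Add oleate to a second pair of flasks, where you expect ABCD2's advantage to narrow.

Remember that competition is an inference from whole cells, whose metabolism also shifts with their food. And since the ABCD2 evidence comes only from oxidation, which needs CoA as well, check a positive with a peroxisomal ATP sensor.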